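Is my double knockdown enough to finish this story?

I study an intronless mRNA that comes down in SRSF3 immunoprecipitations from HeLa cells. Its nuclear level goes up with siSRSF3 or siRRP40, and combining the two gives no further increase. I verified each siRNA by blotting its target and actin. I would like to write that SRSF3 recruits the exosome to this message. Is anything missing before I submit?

Best answer: Your western is missing RBM7, ZCCHC8 and MTR4. They form NEXT, an adaptor for the nuclear exosome, and all three decline when HeLa cells lose SRSF3. Your mRNA could be accumulating for lack of NEXT. That would also give a nonadditive double knockdown, because both siRNAs would disable the same pathway. The pulldown shows association without showing that it causes decay.

Run all four conditions again with antibodies to those three proteins, SRSF3, RRP40 and actin, alongside a titration of control lysate. Don't substitute qPCR, which can miss a fall in MTR4 protein. Then test your nuclear samples for a promoter upstream transcript that NEXT normally clears. Your siRRP40 sample is the positive control, and a rise with siSRSF3 points toward a wider decay defect.

Recruitment remains plausible, as tagged SRSF3 associates with RBM7 and the exosome even after RNase treatment. To pursue it, compare decay of normal and binding-site mutant RNAs without any knockdown, watching export as well. Meanwhile, present both recruitment and NEXT depletion as possible explanations.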